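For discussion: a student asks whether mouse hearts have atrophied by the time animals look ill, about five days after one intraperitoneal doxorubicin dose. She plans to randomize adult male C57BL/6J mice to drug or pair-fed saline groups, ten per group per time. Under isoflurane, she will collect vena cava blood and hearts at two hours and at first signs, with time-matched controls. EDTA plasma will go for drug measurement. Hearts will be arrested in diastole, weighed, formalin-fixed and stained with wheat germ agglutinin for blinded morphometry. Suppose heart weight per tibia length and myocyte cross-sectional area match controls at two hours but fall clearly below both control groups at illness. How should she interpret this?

A lighter heart after doxorubicin could simply reflect a mouse that has stopped eating, so I start there. Pair-feeding addresses that, and tibia length avoids a denominator that shrinks with illness. Time-matched controls cover the variable onset of signs, while agreement at two hours argues against a starting imbalance or an immediate drug effect on the measurements.

Next I wonder whether the morphometry still works in drug-exposed tissue. Doxorubicin fluoresces, but its signal is mainly nuclear and unlikely to be confused with membrane outlines. Any interference should also be greater at two hours, when the groups match. Differences in contraction could change cross-sectional area, but diastolic arrest limits that. Formalin shrinkage applies to both groups and cannot explain a lower weight recorded before fixation.

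Could the heart be lighter without its cells having atrophied? Cell death could reduce mass, but would not by itself make the surviving myocytes narrower. Dehydration might contribute, although water loss alone seems a less likely explanation for a clear fall in both measures.

The route deserves thought because doxorubicin irritates tissue, and intraperitoneal dosing can injure the peritoneum and gut. Inflammation, poor absorption and reduced cardiac loading are not reproduced by pair-feeding. Those are possible causes of atrophy, however, and her question is whether it has occurred. Likewise, little drug in plasma at five days would be expected from distribution and clearance, and would not contradict the finding.

I would go ahead as planned and interpret the result as cardiac atrophy, with smaller myocytes, present by the time the mice look ill and beyond what reduced food intake explains. I am fairly confident in that reading. The remaining risk is overstatement, since it does not establish direct drug action on myocytes or that atrophy caused the illness.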